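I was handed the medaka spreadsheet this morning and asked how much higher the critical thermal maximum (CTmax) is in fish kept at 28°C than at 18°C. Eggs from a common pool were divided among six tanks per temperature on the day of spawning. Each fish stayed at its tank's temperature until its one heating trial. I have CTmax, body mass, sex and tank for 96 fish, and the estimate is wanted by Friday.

Could the cool values be inflated by earlier warmth? That is a risk when fish are acclimated and tested warm, then retested cold, because some extra tolerance can survive a month of cooling. I would then need to compare orders at each temperature.

But these fish have lived at one temperature since they were eggs, and each was tested once. There is no previous treatment to carry over. I'll fit the ordinary model, `CTmax ~ temperature + log(mass) + sex + (1 | tank)`, and report the temperature difference with its confidence interval.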